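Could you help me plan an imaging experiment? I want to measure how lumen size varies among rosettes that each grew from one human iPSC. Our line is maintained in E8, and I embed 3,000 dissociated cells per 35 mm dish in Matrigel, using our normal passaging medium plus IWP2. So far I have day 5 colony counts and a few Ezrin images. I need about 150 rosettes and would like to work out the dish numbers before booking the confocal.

Your yield depends first on keeping the founding cells alive, so seed with albumin and Y-27632 together. If your passaging medium is just E8 with ROCK inhibitor, it contains no albumin, and isolated cells in gel will still be lost. Your present counts may therefore understate the rosettes you could get.

1. Dissolve 100 mg human or bovine serum albumin in 10 mL complete E8 and sterilise by filtration. Add 10 µL of 10 mM Y-27632 and 10 µL of 2 mM IWP2. This gives 1% albumin, 10 µM Y-27632 and 2 µM IWP2. For similar survival, 10% CloneR can replace the first two.
2. Take up 3,000 cells in 100 µL of this medium and combine with 100 µL Matrigel.
3. Set the gel for 30–60 minutes at 37°C, then overlay 3 mL seeding medium.
4. At 24 hours, switch to medium without albumin or CloneR. Maintain IWP2 throughout to suppress mesodermal differentiation. Keep Y-27632 initially, since the best withdrawal time is unknown.
5. Count on day 5 and express efficiency as 100 × colonies / 3,000. If survival is still low, try leaving the supplements in throughout.
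6. Confirm that colonies are single-layered rosettes with one Ezrin-lined lumen, which starts opening around day 3. They should be positive for OCT4, SOX2, NANOG and OTX2, and negative for TBXT.
7. Test single-cell origin by mixing fluorescent and unlabelled cells before embedding. Mosaic rosettes indicate aggregation.
8. Divide 150 by the mean number of imageable rosettes per dish and round up.

Before booking, run these steps in triplicate with Y-27632 alone, albumin alone, both, and CloneR. Support for the recipe is narrow, apparently from cells already adapted to 3D, and other groups' results are mixed. Base the booking on your own yield, and use one seeding condition for all lumen measurements.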